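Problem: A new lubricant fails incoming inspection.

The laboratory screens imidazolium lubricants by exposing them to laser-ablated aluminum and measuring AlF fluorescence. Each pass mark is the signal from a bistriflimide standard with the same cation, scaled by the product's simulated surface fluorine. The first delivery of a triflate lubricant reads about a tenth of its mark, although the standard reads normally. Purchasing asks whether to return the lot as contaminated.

Most people would request a replacement, but pure triflate would probably fail too. Expect only 0.07–0.10 of the bistriflimide signal, however similarly their CF₃ groups are exposed. Lowering every mark slightly will not help, because tetrafluoroborate errs the other way, roughly matching the standard despite low exposure.

Set each anion's mark by measurement. Obtain independently sourced triflate, verify it by proton and fluorine NMR, and run it and the delivery alternately with the standard at one fluence. Judge the lot against that local ratio, since the quoted range has little validation across instruments.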